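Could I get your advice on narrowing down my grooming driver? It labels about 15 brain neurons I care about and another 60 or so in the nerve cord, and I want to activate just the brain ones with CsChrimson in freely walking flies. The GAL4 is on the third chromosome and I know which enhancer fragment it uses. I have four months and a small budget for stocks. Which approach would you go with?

I'd keep your GAL4 and restrict it with Otd-nls::FLPo, which is active in the brain, plus UAS-FRT-stop-FRT-CsChrimson-mVenus. That takes two existing stocks and about two months including validation. Check their insertion sites, combine the FLP with your GAL4, and cross to the effector.

Stain about ten brains with their nerve cords for mVenus before running behaviour. Otd-FLP can miss cells, particularly in the gnathal ganglia, where many grooming neurons lie. Look for cell bodies in the cord, since descending axons will still be labelled.

Order tsh-GAL80 and ordinary UAS-CsChrimson-mVenus at the same time. This is the better route if your cells are gnathal, and tsh-GAL80 is conveniently on the second chromosome, although it can leave some cord neurons active. Even cells that express it may escape if they make more GAL4 than it can bind, so stain these cords too, beside siblings lacking GAL80. If both fail, try split-GAL4 using an existing hemidriver made from your enhancer and a few partners chosen with NeuronBridge. I wouldn't make new transgenics on your schedule.

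Keep flies in the dark and feed adults 0.4 mM all-trans-retinal for three to five days. Start with five-second pulses of roughly 630 nm light, titrating up from about 0.02 mW/mm², and film under infrared. Include controls lacking retinal and lacking GAL4.

While the stocks are building, activate the full pattern in decapitated flies. Grooming there suggests a cord contribution, although severed descending axons can also respond.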